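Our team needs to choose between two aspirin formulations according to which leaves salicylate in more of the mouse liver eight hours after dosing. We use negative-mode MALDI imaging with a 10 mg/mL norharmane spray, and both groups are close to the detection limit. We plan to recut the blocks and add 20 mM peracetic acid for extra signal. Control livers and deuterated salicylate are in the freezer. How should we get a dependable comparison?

Most people would go straight to 20 mM, or try a few widely separated levels, reasoning that anything well below the roughly 60 mM matrix is safe. Unfortunately, even 10 mM gives less salicylate signal than plain norharmane, and 1 mM barely matters. The roughly twofold improvement lies near 5 mM. Your recipe could make both formulations appear to have cleared.

Spend your first run on control liver. Deposit equal 1 mM salicylate droplets in triplicate, dry them, and coat with matrix containing no additive or 2, 3.5, 5 or 7 mM. The window's edges are poorly known, which is why the neighbors matter. Score each by its mean m/z 137.02 intensity over the no-additive value. Leave the internal standard out of this score, since it rises along with the analyte.

Next, look at the crystals on the liver microscopically. You want a small-grained, even layer together with a gain larger than the variation between droplets. Between equals, use the weaker solution.

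Use that recipe for both groups, including deuterated salicylate and liver calibrators. Verify blanks, localization and the m/z 93.03 fragment, then compare each animal's fraction of liver area above one shared, quantifiable concentration.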